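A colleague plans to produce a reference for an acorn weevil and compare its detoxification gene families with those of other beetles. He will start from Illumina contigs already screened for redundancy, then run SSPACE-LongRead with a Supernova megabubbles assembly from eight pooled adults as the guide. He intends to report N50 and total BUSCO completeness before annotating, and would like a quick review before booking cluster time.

The scaffolding step should be replaced. This combination of program and guide is known, in one weevil species, to leave most BUSCO genes falsely duplicated and to inflate length and gene counts. Screening the contigs beforehand does not prevent it. Neither planned statistic would warn him, because total completeness includes duplicated genes, and he could mistake the copies for family expansions.

Megabubbles puts alternative haplotypes in one file. These probably become separate loci during scaffolding, but copying by the combining step itself has not been excluded, so he should not simply swap guides and trust the result. I recommend the following steps.

1. Make the linked-read library from one adult. This is advised practice, although it has not been tested side by side with pooling.
2. Export in pseudohap2 style and use one of the two files as the reference itself. This is the main change. For a single individual, it gives much less duplication than megabubbles without sacrificing completeness.
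3. Estimate genome size from that adult's k-mers, run BUSCO, and map the reads back. Excess length, duplicated BUSCOs and half-depth regions are the signs of retained allelic copies.
4. If such copies are indicated, run Purge Haplotigs and repeat the checks.
5. If he still wants to scaffold, tabulate duplication and length for both inputs and the output, leaving out scaffolds under 250 bp. Accept the output if duplication stays low and length agrees with the estimate.
6. Otherwise, map reads to an assembly containing each suspect gene once. Keep duplicates with roughly twice the depth of single-copy genes. Equal depth exposes false copies, though it does not tell him how they arose.

Another scaffolding round can lower BUSCO duplication while leaving the surplus sequence in place. If the copies are false, he should return to the checked pseudo-haplotype and annotate that.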